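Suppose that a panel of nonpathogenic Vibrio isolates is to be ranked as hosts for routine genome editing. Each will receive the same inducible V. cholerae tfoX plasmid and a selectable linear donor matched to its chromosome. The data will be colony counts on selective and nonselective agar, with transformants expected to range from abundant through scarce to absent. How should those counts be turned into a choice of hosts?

The expected number of transformants equals the viable cells plated multiplied by the chance that a cell transforms. That chance is therefore estimated as resistant colonies divided by viable cells, with zero meaning below detection.

This chance depends on two required regulators, TfoX and QstR. Inducing the first does not guarantee enough of the second. It follows that two isolates with equally low scores may differ greatly in capacity, and a direct ranking could discard a good host. Separating them requires a second measurement with both regulators supplied.

First, choose the isolates with scarce transformants. Strong ones need only tfoX, and those giving none should not be expected to respond.

Second, establish tfoX and tfoX-qstR versions of each, using a plasmid such as pCS32. Induce independent cultures with 100 μM IPTG at 30°C in LB containing an added 200 mM NaCl, 23.14 mM MgCl2 and 4.2 mM KCl.

Third, provide 300 ng donor in 28 g/liter Instant Ocean, with no-DNA and strong-transformer controls.

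Fourth, divide the co-expression frequency by the tfoX frequency, and retain co-expression wherever the ratio is large. It can pass a hundred, though one isolate's response does not establish another's.

Fifth, where both frequencies are low, put PluxCDABE-gfp into a plasmid-cured copy. Dilute 1:5,000, shake overnight at 30°C and measure GFP/OD600 against a quorum-proficient strain. Delete luxO, maintaining tfoX induction, only if the signal is low and the LuxR-type regulator is intact.

Sixth, for remaining failures worth pursuing, measure competence transcripts with and without induction. Normal induction directs attention to the nuclease Dns. If induction broadly fails, try the isolate's own tfoX, and drop the host if that also fails.

Finally, rank each isolate by its frequency under the condition you would actually use to edit it.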